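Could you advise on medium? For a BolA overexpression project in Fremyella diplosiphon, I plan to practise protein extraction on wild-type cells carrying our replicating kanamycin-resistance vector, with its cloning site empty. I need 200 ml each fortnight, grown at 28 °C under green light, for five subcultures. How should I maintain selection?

Prolonged selection of an expression plasmid calls for a look at its cargo. A high dose probably favours additional copies, which becomes dangerous if they make a protein that is harmful in excess. With apcA-driven bolA aboard, this host sustains only about 3.5 µg/ml kanamycin. Such strains must be titrated down and judged by lysis over several transfers, as early growth can overstate their tolerance about fourfold.

Your cloning site is empty, however, so extra copies bring no extra BolA. Wild type carrying the empty vector tolerates the ordinary 50 µg/ml. Add 200 µl of a 50 mg/ml kanamycin stock to each 200 ml of cooled medium, and subculture as usual.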